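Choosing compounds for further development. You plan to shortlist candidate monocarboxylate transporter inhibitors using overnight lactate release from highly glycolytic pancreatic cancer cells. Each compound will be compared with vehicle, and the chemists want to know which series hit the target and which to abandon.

**Problem:** Active compounds can look inert. These cultures sustain output despite an acute loss of most lactate permeability, perhaps through lactate accumulating inside. Not every lab finds this, so check your screening line.

**Fix:** Load cells with lactate, withdraw it rapidly with compound present, and derive permeability from the initial intracellular pH rise. Repeat after overnight exposure to catch recovery.

**Apparent hits:** Where release falls, examine cell number, intracellular pH and lactate tolerance before crediting restricted export.

**Decision:** Rank series by permeability reduction, and abandon none for unchanged lactate alone.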